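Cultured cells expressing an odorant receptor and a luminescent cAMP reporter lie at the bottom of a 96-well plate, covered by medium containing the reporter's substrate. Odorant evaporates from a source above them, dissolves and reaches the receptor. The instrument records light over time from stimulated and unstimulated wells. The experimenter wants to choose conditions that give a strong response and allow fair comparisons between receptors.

Write the light at time t and medium volume V as L(V,t) = B(V,t) + G(V,t) × A(V,t). Here B is the baseline, A is receptor activation by arriving odorant, and G is the light produced per unit of activation.

Diffusion time scales with depth squared, so treating G as constant favors a shallow layer. Yet shallow layers give smaller responses: expect roughly a threefold drop on going from 50 to 20 µL. G may fall through drying, osmotic stress or reduced substrate, although the cause is unresolved. Volume must therefore be chosen from the measured product G × A.

Subtracting unstimulated wells of equal volume isolates that product: D(V,t) = L(V,t) − B(V,t). Dividing by B would instead reward dim wells. To put different days on one scale, calculate R(V) = 100 × peak D(V) / peak D(50 µL).

Because D depends on V, receptors can be compared only at equal volume. Start with 50 µL everywhere. Support for that figure is limited, so check R in 10 µL increments, including higher volumes, over at least three independent runs.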